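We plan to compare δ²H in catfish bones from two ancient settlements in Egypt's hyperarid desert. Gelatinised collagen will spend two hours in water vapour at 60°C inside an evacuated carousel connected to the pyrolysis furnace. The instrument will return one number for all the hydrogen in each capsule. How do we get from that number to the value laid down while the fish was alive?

A capsule holds hydrogen retained from life and a fraction f that has exchanged with the vapour. Calling their values δn and δe, mass balance gives

δtotal = (1 − f)δn + fδe.

The water sets δe through a fractionation factor α, which you must state:

δe = α(δwater + 1000) − 1000.

That leaves two unknowns, f and δn. The tempting shortcut is to insert a published f of 17–25%. However, gelatinised bone collagen from hyperarid ground exchanges only around 6%, roughly 5–10%, under this treatment. Substituting an assumed fraction g produces an error of

(g − f)(δn − δe) / (1 − g).

If g is 0.20, f is 0.06 and δn lies 160‰ above δe, the answer comes out 28‰ too high. Nor should you simply insert 6%, since findings vary from one laboratory to another.

A second water supplies the missing equation. Two aliquots of one extract share δn, so subtraction removes it:

f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)].

Rearranging the original balance then gives

δn = (δtotal − fδe) / (1 − f).

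A small f means a small separation, so choose widely spaced waters, such as −250‰ and +830‰. Weigh two 0.3–0.4 mg aliquots per fish into separate batches, accompanied by sealed reference waters and open caffeine and keratin standards. Purge each load for at least 20 minutes at 200 mL/min, evacuate, and supply one of the waters for two hours at 60°C. Clear the leftover vapour and measure with no contact with air.

Test your system by running two or three extracts in replicate, both this way and with a longer or hotter exposure, drying them identically. Should f increase, start by prolonging the exposure of samples and standards until it plateaus. When f and δn match within error, keep the short treatment and solve for every fish using its own f.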